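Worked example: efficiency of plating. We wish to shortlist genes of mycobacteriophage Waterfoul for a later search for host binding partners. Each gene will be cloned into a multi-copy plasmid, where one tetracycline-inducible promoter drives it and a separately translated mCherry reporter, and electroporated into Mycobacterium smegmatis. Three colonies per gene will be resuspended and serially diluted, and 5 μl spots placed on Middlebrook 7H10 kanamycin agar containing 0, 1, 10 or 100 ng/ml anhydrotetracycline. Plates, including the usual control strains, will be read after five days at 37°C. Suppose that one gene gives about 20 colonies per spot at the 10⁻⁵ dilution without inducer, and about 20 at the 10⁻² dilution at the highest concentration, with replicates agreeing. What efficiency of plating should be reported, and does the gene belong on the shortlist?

Twenty colonies in 5 μl at the 10⁻⁵ dilution represent 4 × 10⁸ CFU/ml, whereas twenty at 10⁻² represent 4 × 10⁵ CFU/ml. The question is whether anything besides the phage protein could cause this thousandfold loss.

Anhydrotetracycline is related to an antibiotic and can inhibit bacteria at high concentrations, but 100 ng/ml is a routine, well-tolerated dose for M. smegmatis. Induction also produces mCherry, whose synthesis consumes resources. That burden might make colonies slightly smaller, but it is very unlikely to stop 99.9% of cells from forming colonies in five days. Either effect would also appear in the usual nontoxic, mCherry-expressing control on the same plates. Kanamycin, the agar and the resuspension step are common to induced and uninduced spots, so their effects largely cancel in the ratio.

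The efficiency of plating should be reported as about 10⁻³ at 100 ng/ml anhydrotetracycline, relative to the uninduced plate. With the controls behaving normally, the gene strongly inhibits growth when overexpressed and belongs on the shortlist for the binding partner search.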